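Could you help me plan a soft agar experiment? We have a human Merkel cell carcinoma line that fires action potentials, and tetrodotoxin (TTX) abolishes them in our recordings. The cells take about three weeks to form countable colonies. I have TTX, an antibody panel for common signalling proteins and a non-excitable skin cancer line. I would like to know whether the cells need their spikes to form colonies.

Most people would treat for a day, rinse and plate. However, silenced cells can compensate and become hyperactive on release, so you could get extra colonies and wrongly conclude that spikes restrain growth.

Keep 1 µM TTX in the agar and every feed until counting, after confirming that it silences your cells. Compare this with vehicle, and treat a separate rinsed group as possibly stimulated. Fewer colonies under continuous block, with your non-excitable line unaffected, means firing promotes growth. Rebound is inferred from lung cancer cells, so check yours by measuring phospho-CREB before, during and after treatment.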